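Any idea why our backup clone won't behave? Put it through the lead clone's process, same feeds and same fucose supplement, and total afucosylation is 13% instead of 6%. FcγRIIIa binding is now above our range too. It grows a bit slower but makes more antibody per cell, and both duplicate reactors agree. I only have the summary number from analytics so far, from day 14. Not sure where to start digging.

My best bet is that the backup's fucosylation can't keep pace with its higher output per cell, through limited GDP-fucose supply or lower FUT8 activity. A close second is more high mannose, which often counts toward total afucosylation. Either would raise FcγRIIIa binding.

Ask analytics for both clones' individual glycan peaks, which they should already have. Compare Man5 through Man9 with afucosylated complex species such as G0 and G1, and run any retains from around days 7 and 10.

If G0 and G1 are up, check residual fucose and test one, two and four times your current dose in shake flasks, with the lead clone alongside. Improvement points to supply. Boluses can look inactive in fed-batch CHO, possibly because glucose swamps them, so if they fail, replace about 17 and 33% of the glucose feed with fucose. This may not work in every line, so check glycans, titer and residual glucose against your current feed. A response that stays flat suggests FUT8 or GDP-fucose synthesis or transport, which more sugar is unlikely to fix.

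If high mannose is up, check osmolality and ammonia, since the same feed volumes may overfeed a slower clone. Match feeding to consumption and try roughly 0.5 to 1 µM extra manganese, watching galactosylation too. Fucose replacement may help here as well. If the rise comes late, harvesting on day 11 or 12 may be enough.

If neither route brings it into range, screen another backup, and confirm FcγRIIIa binding before committing.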